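In rat glaucoma experiments that retain a circumlimbal suture as a sham, it is unsafe to assume that normal pressure at surgery means the suture is inert. A snug suture that causes no immediate rise produces sustained ocular hypertension in roughly half of eyes within three to five weeks. Hypertensive eyes lose ganglion cells and acuity, so affected controls shrink the differences between groups.

Tie shams very loosely and monitor them weekly. Loose tying makes hypertension less frequent, but some eyes still develop it, and loose shams still lose some acuity.

1. Habituate rats to rebound tonometry on alternate days for one week, then record baseline pressure.
2. Under ketamine-xylazine, pass 8-0 nylon subconjunctivally 5–6 times, 1.5 mm behind the limbus, without penetrating the sclera.
3. Tie a slipknot with three simple throws, leaving visible gaps between suture and conjunctiva. Treat both eyes alike, remembering that they are not independent replicates.
4. Measure pressure at two minutes, then weekly in awake rats between 10 am and noon. Average two measurements if they are within 2 mmHg; otherwise take the median of three.
5. Accept shams by a fixed rule. Requiring at least 80% of readings below 20 mmHg is workable, although it could pass milder rises.

The delayed rise occurs even after eye growth has plateaued, and without angle closure. One possible explanation is that the suture gradually tightens and raises episcleral venous pressure. Alternatively, scarring around the buried passes could obstruct drainage, which loosening might only partly address. Weekly readings catch failures whichever cause is right.

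If your system differs or your shams fail, compare weekly awake pressures in several sham and several unsutured animals for at least five weeks. If sham pressures rise above those of the unsutured animals, loosen the tie and retest.

The effect is established in Long Evans rats sutured bilaterally with slipknotted nylon at six or 14 weeks of age, with follow-up of up to 17 weeks. Experiments lasting only a week or two are less affected. Mice, other strains, aged rats, other knots or materials, unilateral suturing and removal of snug sutures are untested, so treat those shams as needing monitoring too.

By default, tie every retained sham with visible gaps, measure its pressure weekly to the endpoint, and exclude eyes that fail your fixed rule.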